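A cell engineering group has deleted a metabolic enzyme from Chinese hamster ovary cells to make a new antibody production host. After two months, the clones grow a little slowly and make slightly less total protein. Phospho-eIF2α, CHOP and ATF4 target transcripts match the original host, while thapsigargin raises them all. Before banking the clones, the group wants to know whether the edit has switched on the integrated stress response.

Begin with how those measurements arise. Each observed difference is the true response plus assay noise. Over months, feedback and adaptation may shrink an already weak response until it disappears into that noise. Phosphorylation and transcription can both be dampened, so their agreement does not exclude activation. Thapsigargin produces a much larger signal and establishes only that large signals are detectable.

ATF4 translation offers another readout, because its two upstream open reading frames allow it to rise as initiation becomes limited. Put a red fluorescent protein behind them, and approximately:

red ∝ promoter activity × global translation × ATF4-specific translation.

For GFP driven by a separate copy of the same promoter:

GFP ∝ promoter activity × global translation.

Dividing red by GFP within each cell cancels the shared terms, which is essential in clones that make less protein overall. The procedure follows from this.

1. Transduce the host and independent clones at below 50%, and sort them identically.
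2. Give every line vehicle or the pathway inhibitor ISRIB, and confirm inducibility with thapsigargin. Titrate for hamster cells, starting from 500 nM ISRIB for 24 hours and 250 nM thapsigargin overnight.
3. Record at least 5,000 single cells per sample by flow cytometry on four days. Days are the replicates, and high variability calls for more.
4. Cancel daily drift by calculating R = sample median red/GFP ÷ same-day vehicle-treated host median red/GFP.
5. Restore the enzyme with a blue fluorescent tag, and compare R against the tag alone in blue-positive cells.

Infer activation if R reproducibly exceeds 1 across clones and both ISRIB and rescue return it toward host levels. Inspect each color, since falling GFP alone raises R. Test the genotype-by-treatment interaction, since ISRIB may lower the host signal too.

Evidence for this approach is limited, and no cutoff is established. Where possible, check that endogenous ATF4 gains ribosome footprints without a matching rise in mRNA.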